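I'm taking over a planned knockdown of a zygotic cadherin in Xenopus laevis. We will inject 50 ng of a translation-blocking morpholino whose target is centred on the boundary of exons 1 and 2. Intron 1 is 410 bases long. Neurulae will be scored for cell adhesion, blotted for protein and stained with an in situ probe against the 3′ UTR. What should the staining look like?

The stock answer is that it won't change. But this target was picked from the edited version of a sequence, and the embryo makes the unedited version first. Even an incomplete match to that earlier form could upset the editing if it falls beside a cut site.

Here 12 or 13 bases can pair on either side of intron 1. If the intron is retained and brings in a premature stop, decay could weaken the stain, and I might conclude that the cadherin maintains its own transcription. If the faulty RNA is stable, the probe will detect it as usual, and I might call the message intact. Either picture is possible, and neither identifies the mechanism.

A match that short can cause retention when a morpholino straddles a junction, probably by blocking access for the splicing machinery. The evidence is too slight for me to say that mine will. Translation blockers inside internal exons can cause skipping as well, so I'll look in both directions.

I'll do RT-PCR on the 50 ng neurulae with primers in exons 1 and 2, plus a reverse primer in exon 3 to reveal anything shorter. If I design a 200-base normal product, retention should give 610. That band has to survive DNase, disappear without reverse transcriptase and exceed the level in control-injected siblings. Then I'll sequence it for stop codons and quantify the loss of the 200-base product against a reference transcript.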